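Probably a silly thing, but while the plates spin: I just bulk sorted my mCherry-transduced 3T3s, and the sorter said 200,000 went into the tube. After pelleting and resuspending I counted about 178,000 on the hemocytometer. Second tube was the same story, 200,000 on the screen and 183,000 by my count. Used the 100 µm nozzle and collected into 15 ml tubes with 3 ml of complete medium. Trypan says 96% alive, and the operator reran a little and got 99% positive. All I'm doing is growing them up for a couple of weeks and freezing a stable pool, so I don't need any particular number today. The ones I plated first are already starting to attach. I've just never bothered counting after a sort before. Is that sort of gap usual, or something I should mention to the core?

That gap is completely normal, and there's nothing to mention to the core. You recovered about 89% and 92%, which is very good after a sort and a spin.

The sorter reports the events it tried to send to the tube, and a few of those miss the liquid, stick to the plastic or leave with the supernatant. A hemocytometer count is also easily off by 10%, so your difference is about the size of the counting error. With 96% viability, 99% purity and cells already attaching, the sort went well.

Carry on as planned. Change the medium tomorrow and split at around 70 to 80% confluence, since 3T3s are best kept from getting crowded. Before freezing, check that the pool is still mCherry-positive, as expression can drift during expansion, and put away several early vials.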